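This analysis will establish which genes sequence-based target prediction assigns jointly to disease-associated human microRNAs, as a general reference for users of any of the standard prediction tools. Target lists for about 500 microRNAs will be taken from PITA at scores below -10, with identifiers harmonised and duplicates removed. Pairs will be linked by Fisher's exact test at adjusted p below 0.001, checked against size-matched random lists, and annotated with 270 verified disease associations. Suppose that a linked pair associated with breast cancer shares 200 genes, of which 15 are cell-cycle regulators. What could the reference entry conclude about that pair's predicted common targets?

The difficulty is that the lists come from one tool, while the entry is meant to serve users of any of them. PITA scores the energy of pairing against the cost of opening the target site, whereas TargetScan emphasises seed class, context and conservation, and miRanda uses alignment and duplex energy. Their lists for the same microRNA often overlap only modestly. Your 200 genes would carry over only if agreement were high, and taking an intersection compounds the disagreement. If another tool retained half of each list independently, it would keep only about 50 of the 200, and about four of the 15, while adding others. That is only an illustration, and a pair sharing a seed would fare better, but differences of this scale are realistic.

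The random lists cannot reveal this, because they match size without reproducing PITA's preferences. Long 3′ UTRs offer more sites to every microRNA, and an energy cutoff favours certain base compositions. These biases act on both members of the pair, so they inflate the overlap instead of cancelling. Even a very small adjusted p value can partly reflect them.

The cell-cycle count also needs a baseline. Fifteen of 200 is 7.5%, and broad cell-cycle annotations cover roughly 5–10% of genes, so it may be no enrichment at all.

The entry can conclude only that PITA, at scores below -10 and with the stated UTR set, assigns 200 common targets to this breast-cancer-associated pair, 15 of them annotated as cell-cycle regulators. It cannot present these as the targets of sequence-based prediction generally, since another tool will probably give a substantially different set and may not link the pair. For a general reference, repeat the analysis with the other standard tools, show which tools support each gene, and test enrichment against a background matched for UTR length and composition.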